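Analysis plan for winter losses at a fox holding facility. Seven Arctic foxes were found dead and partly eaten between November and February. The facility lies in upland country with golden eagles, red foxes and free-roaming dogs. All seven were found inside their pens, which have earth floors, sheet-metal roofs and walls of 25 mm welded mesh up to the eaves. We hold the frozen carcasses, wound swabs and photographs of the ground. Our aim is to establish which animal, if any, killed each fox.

A hasty tally would treat every tooth mark as a killing bite, although some will have been made after death. We will therefore apply the usual criterion and assign predation only where wounds show surrounding hemorrhage.

That criterion undercounts eagle kills in the open, where birds can eat away talon wounds within hours. There, feathers bitten from the attacker may be the only clue, and severed ribs may be an eagle's work. These foxes died under solid roofs and behind fine mesh, where no eagle could strike them. The plan accordingly includes no feather identification and no category for probable eagle kills.

Each carcass will receive a routine necropsy with full skinning. We will record bleeding, crushing and the spacing of paired canine punctures, and submit the swabs for mammal species identification. We will compare those findings with tracks and digging in the photographs, bearing in mind that saliva can come from a scavenger. Deaths will be tabulated by cause, and those with only feeding damage will be listed as undetermined.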